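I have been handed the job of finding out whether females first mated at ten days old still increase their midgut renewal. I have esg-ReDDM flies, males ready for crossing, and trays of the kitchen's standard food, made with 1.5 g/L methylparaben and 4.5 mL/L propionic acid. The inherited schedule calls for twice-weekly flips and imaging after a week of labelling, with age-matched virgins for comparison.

If the groups came out equal, I would be tempted to blame age. But what else differs between them? My virgins will have no larvae stirring their food, which is probably why such vials can turn slimy despite preservatives. Microbes can provoke as much stem cell division as mating does, so my controls could catch up and hide a real response.

I will start by keeping spare virgins on the inherited schedule, at the real density and temperature, and looking daily for a sticky sheen. If I find it, both groups get about 3 g/L methylparaben and identical solvent. That figure is only bench experience and may alter the microbiota, so I need to watch surfaces, deaths and egg laying.

I will also flip everything every other day, note each surface, and discard and count slimy vials by group. Vials will be my replicates.

With full turnover taking roughly four weeks, my virgins should have few new enterocytes. If they have many, I will rerun both groups under old and cleaner conditions before saying anything about age.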